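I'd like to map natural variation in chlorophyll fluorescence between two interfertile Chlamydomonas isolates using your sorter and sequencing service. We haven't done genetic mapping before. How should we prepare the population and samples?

Cross the isolates, recover a large population of haploid progeny, and bring it for sorting into bright and dim pools.

- First, book a pilot with both parents to check that the difference is repeatable, typically using 488 nm excitation and emission near 680 nm.
- Mate nitrogen-starved plus and minus gametes, mature the zygotes in darkness for five to seven days, and kill unmated cells with about 30 seconds of chloroform vapour. Germinate at least 1,000 zygotes and keep outgrowth short, so fast growers don't dominate.
- If time allows, intermate the unselected progeny in bulk twice more. This separates linked bright and dim alleles that otherwise cancel, so it can reveal loci that extra sorting would miss. It doesn't help in every cross, so keep first-round progeny and compare their peaks to check.
- Grow three replicate cultures under identical light and harvest in log phase at the same time of day. Bring 1 to 2 million cells per mL, filtered through 40 µm mesh, plus both parents.
- Plan to collect about 100,000 single cells from each 5 to 10% tail, plus an unsorted sample. Gate fluorescence against scatter, or you may mostly map cell size.
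- Regrow briefly and equally, then extract DNA. Aim for 100-fold coverage per pool and 30-fold per parent, ideally with PCR-free libraries because the genome is GC-rich. Confirm DNA input requirements when booking.

Remeasure the regrown pools before sequencing, and sort again if they barely differ. If clumping prevents clean sorting, measure about 300 individual progeny in plates and pool the extremes.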